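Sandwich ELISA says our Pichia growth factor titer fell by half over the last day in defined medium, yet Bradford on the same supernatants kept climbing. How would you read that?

My first bet is proteolysis. One cut can abolish a sandwich ELISA signal, while Bradford keeps rising as stressed cells release host proteins, including proteases. Run both days' samples on reducing and nonreducing Westerns, ideally with a polyclonal antibody.

1. Smaller bands or fading product suggest proteolysis. Confirm by incubating standard in late supernatant with and without inhibitors. Next time, induce at 20 to 25 °C near pH 6, adding 0.5 to 1% casamino acids if needed. If you use heavily diluted basal salts, low nitrogen may contribute even with ammonia pH control, so check ammonium and include about 5 g/L ammonium chloride from the start.
2. Larger species or product in the pellet suggest aggregation or adsorption. Try 0.01 to 0.05% Tween 20 or a salt wash of the cells.
3. An unchanged band suggests ELISA interference or a hook effect. Reassay at several higher dilutions with a spiked control.

If the loss is real, harvest now, and a day earlier next time.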